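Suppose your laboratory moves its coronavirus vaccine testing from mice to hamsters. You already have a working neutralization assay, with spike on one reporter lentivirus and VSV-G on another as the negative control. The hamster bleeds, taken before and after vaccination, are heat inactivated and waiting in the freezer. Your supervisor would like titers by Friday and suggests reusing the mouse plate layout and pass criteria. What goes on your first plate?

Your first plate tests the control, because a flat line in one species guarantees nothing in another. Ferret serum, for instance, can neutralize VSV-G nonspecifically despite heating and receptor-destroying enzyme. That evidence is limited and does not tell us about hamsters. So titrate several pre-immune and immune hamster sera against both VSV-G and RdPro, the modified RD114 envelope preferred for ferrets, under your actual assay conditions. Keep whichever stays within no-serum scatter, without a dose trend, even in the strongest serum. Then write your pass criteria, or you risk failing good samples.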